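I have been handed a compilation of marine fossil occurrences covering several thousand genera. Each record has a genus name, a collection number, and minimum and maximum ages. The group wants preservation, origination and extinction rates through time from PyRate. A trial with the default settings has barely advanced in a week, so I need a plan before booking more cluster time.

Most people would switch to the Gibbs sampler, add Gamma preservation heterogeneity among lineages (-mG) as usual, and trust a flat trace. At this size, that pairing can converge falsely. Each replicate looks settled, yet their preservation rates differ greatly, probably through poor mixing. The error's frequency, size and direction are unknown, so I couldn't correct it later.

I'll use Gibbs without -mG, which should match Metropolis-Hastings almost exactly. I can confirm that on a manageable subset.

I need ten age-randomised replicates, with one age per collection and records extending beyond both ends of the interval. I'll choose the preservation model with -PPmodeltest, set -pP 1.5 0, and run 10 million iterations with 10% burn-in, extending until every effective sample size exceeds 200.

Before pooling, I'll overlay the replicates' preservation rates bin by bin and treat large gaps as suspected nonconvergence. Because Gibbs blurs diversification rates, I'll pass each replicate's mean origination and extinction times (-ginput) to LiteRate for 200 million iterations, check convergence, and pool after burn-in. My report must say that preservation differences among lineages were ignored.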